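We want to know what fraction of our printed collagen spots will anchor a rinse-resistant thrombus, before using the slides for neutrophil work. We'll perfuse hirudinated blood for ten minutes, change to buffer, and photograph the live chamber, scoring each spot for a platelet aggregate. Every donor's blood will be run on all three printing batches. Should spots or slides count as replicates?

Donor variation would ordinarily be the objection, but running every donor on every batch keeps it from confounding the comparison.

You will be observing a living system after cutting off its supply, which misleads whenever the readout needs continuing activity. Neutrophil guidance is such a readout. It requires flowing blood, probably because only growing thrombi keep releasing attractant, so neutrophils in your buffer may well slow and lose direction. Your score, however, records whether platelets have already attached and withstood a rinse. A neutrophil's heading afterwards can't change that.

Keep the buffer step, and count slides as replicates, since spots on one slide share a perfusion. Calculate one occupied fraction per slide, and compare batches with donor as a blocking factor.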